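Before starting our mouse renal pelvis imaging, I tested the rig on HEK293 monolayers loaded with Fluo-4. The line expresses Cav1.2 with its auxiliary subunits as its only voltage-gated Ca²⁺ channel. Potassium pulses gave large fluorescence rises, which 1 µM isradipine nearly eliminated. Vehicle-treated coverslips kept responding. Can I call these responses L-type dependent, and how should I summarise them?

Yes, you can. A lone dihydropyridine becomes ambiguous in tissue such as renal pelvis, where Cav1.3 might resist it or T-type block might add to its effect. There you would compare several across doses with a T-type blocker. Your cells have only Cav1.2, so neither complication applies.

For each coverslip, divide the baseline-subtracted peak after treatment by the peak before it. Calculate percentage inhibition as 100 × (1 − drug ratio / mean vehicle ratio). Summarise across independent cultures with a confidence interval, and report the responses as L-type dependent.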